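One ultracentrifuge spin, intended to remove unloaded fluorescent cargo, can strip almost all the signal from a small preparation of membrane vesicles. Probably few vesicles make it into the recovered pellet. Anyone testing only that pellet could dismiss a carrier that works.

Paperwork can lose things too. A country that bills emergency department deaths as outpatient visits drops some of its most rapidly fatal heart attacks from inpatient statistics, and its hospitals look safer. Each time, what was kept is mistaken for what was there.

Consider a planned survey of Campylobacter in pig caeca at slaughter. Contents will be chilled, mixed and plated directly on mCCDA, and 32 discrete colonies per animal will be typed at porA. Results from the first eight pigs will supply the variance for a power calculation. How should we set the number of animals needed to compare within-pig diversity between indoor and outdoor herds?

The calculation rests on a recovered subset, and inherits any preference in its recovery. Discrete colonies stand where the pellet and the inpatient records stood, with unpicked growth as the unseen remainder. Diversity could read low in every pig, distorting both the variance and the difference sought.

In chicken caeca, dozens of identical picks establish neither dominance nor the rarity of other types, since co-dominant types often grow unpicked on the same plate. The mechanism is unproven, so for pigs this is grounds for a check.

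Use the first eight animals for it. Freeze some contents, sweep each whole plate after picking, and deep-sequence porA amplicons from both. For each missed type of frequency p, calculate (1 − p)^32. A tiny value signals systematic disagreement with the picks. In that event, measure diversity from direct reads at equal depth, and calculate animal numbers from their variance.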